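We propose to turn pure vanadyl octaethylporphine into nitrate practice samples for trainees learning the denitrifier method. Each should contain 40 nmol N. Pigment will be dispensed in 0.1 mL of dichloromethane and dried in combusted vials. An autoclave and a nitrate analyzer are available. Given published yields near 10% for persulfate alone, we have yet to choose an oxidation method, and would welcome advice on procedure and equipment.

Reviewers often query solvent nitrogen, but 0.1 mL should contribute a negligible amount beside 40 nmol.

My concern is that a yield is quoted without its recipe. When a reaction draws down one of its own ingredients, the starting proportions can decide the outcome, while the substrate gets the blame. Persulfate at 0.05 M consumes around 0.1 M hydroxide, leaving mildly basic mixtures with little to spare. Taking 10% as a property of the pigment could lead you to buy an unnecessary ultraviolet lamp or dispense ten times too much.

Strongly alkaline persulfate converts nearly all the nitrogen in this dried compound without irradiation. The published figure probably reflects too little base.

Please specify 0.05 M recrystallized potassium persulfate in 0.5 M NaOH. Dry 10 nmol of pigment per vial, add 1 mL, cap tightly, and autoclave for 55 minutes at 120°C. Confirm about 40 nmol of nitrate above the blank before issuing the samples.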